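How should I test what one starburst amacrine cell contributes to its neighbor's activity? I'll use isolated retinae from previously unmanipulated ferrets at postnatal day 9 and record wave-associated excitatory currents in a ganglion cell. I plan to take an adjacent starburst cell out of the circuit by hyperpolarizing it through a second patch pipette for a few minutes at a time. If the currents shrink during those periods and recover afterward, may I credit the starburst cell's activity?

Yes, that is the right reading. Attribution becomes a problem when starburst cells in developing ferret retina are killed with an immunotoxin, because horizontal cells are depleted just as severely. You are passing current into one cell for minutes and then releasing it. There is no conjugate for other cells to take up and no starburst death to set off further losses, so run this as a standard paired recording.

1. Mount the retina with the ganglion cell layer upward in warm, oxygenated recording solution, and let spontaneous waves settle into a steady pattern.

2. Patch a displaced starburst cell with a potassium-based internal solution containing fluorescent dye. Identify it by its radially symmetric arbor.

3. Patch a ganglion cell within that arbor using a cesium-based internal solution. Hold it at the chloride reversal potential to isolate excitatory currents.

4. Record several baseline waves with the starburst cell free to depolarize.

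5. Hold the starburst cell hyperpolarized through several waves, then release it for a recovery period of equal length. Repeat the cycle while the pair remains stable, applying your usual series resistance criteria.

6. Integrate the ganglion cell current over each wave, using the same detection and baseline rules throughout. Average the charge per wave separately for baseline, hyperpolarization and recovery.

7. For each pair, divide the charge during hyperpolarization by the mean of the baseline and recovery charges. Subtract that ratio from one to obtain the fractional reduction.

8. Estimate the mean reduction and its confidence interval, grouping pairs by animal, and plot all three periods together.

Report a reproducible, reversible reduction as the share of the ganglion cell's wave-associated excitation that depends on the neighboring starburst cell's activity.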